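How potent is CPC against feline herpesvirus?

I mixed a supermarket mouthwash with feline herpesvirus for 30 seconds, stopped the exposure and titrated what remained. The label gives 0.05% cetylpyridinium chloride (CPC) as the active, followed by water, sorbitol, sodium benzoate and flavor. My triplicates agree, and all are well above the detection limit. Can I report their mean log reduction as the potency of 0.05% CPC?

Best answer: Your titers arise from CPC acting amid everything else in the bottle, and benzoate can suppress it while killing nothing itself. Your figure probably understates CPC, possibly by orders of magnitude, however well the replicates agree. Report it as the mouthwash's result. Then run CPC alone, CPC plus benzoate and the mouthwash together, matching concentration, pH, soil load and time. Calculate log10(control titer / treated titer) for each. If adding benzoate lowers this beyond replicate scatter, it is interfering. Evidence is limited to one strain of another virus, so check yours directly.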